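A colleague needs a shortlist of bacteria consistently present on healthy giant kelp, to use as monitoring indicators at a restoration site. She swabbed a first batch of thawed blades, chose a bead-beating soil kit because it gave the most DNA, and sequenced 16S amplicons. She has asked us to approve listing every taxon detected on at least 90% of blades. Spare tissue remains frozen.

Check bacterial depth first. Swabbing injures host cells and bead-beating can compound chloroplast carryover, crowding out consistent residents. If depth is poor, pilot washing the spare tissue. Give it two hours at 25 °C and 180 rpm in sterile phosphate-buffered saline containing 1% detergent–enzyme remover (BFR Peroxyvir). Clear it for 15 minutes at 300 × g, then centrifuge the liquid for 10 minutes at 10,000 × g and 4 °C. Extract the pellet with QIAamp Fast DNA Stool, because kelp demands inhibitor removal above yield. Resequence with blanks before shortlisting.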